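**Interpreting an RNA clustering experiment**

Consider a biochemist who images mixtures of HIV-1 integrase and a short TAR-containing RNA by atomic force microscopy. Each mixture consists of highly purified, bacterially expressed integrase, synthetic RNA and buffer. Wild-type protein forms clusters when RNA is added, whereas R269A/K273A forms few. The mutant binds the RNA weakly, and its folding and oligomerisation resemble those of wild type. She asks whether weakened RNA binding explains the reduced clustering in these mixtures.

Interpreting this mutant becomes difficult when a phenotype arises in cells or in particles made by cells. There, the host protein INI1/SMARCB1 is available to bind the same C-terminal residues as RNA, and the substitutions impair both interactions.

These mixtures, however, contain only integrase, RNA and buffer. Bacteria do not make INI1, and none was added. Lost INI1 binding cannot explain the difference, so an INI1 assay is unnecessary and the ordinary analysis applies.

The biochemist should compare the proteins at matched concentrations, keeping salt, incubation time and deposition conditions constant. Protein-only and RNA-only samples establish the background. She should count clusters in randomly chosen fields using a fixed size threshold, repeat with independent protein preparations, and measure RNA binding in the same buffer. Her folding and oligomerisation controls address the main alternative, which is a generally damaged protein.

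If the difference holds, she can reasonably attribute the reduced clustering to weakened RNA binding. That conclusion answers her question about the reconstituted system and should be reported in those terms.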